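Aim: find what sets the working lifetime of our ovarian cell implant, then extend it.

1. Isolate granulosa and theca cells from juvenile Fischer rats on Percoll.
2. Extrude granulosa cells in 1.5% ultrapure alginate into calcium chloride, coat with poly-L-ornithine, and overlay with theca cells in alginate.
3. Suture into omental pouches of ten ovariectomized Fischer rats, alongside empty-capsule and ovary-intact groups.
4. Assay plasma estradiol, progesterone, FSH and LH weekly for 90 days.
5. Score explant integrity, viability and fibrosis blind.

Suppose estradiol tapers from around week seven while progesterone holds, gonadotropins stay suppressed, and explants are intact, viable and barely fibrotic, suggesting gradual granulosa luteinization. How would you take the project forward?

Falling estradiol with sustained progesterone fits luteinization, but that describes what the cells become without explaining why. Rejection, rupture and fibrotic starvation are unlikely causes, since the grafts are syngeneic and the explants are intact, viable and nearly clean. Excess LH could drive luteinization, but gonadotropins stay suppressed. Low FSH or waning theca androgen could limit estradiol synthesis and cannot be excluded, although the capsule itself deserves attention before hormonal support is added.

Percoll exposure is brief and followed by washing, while ultrapure alginate limits endotoxin effects. Poly-L-ornithine can damage membranes and provoke inflammation, but that should appear as cell death or fibrosis.

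Calcium is harder to dismiss. Besides crosslinking alginate, it is a signal that influences granulosa steroid production and differentiation. These cells are extruded into a bath typically far above physiological concentration, then remain in a gel holding exchangeable calcium. The implant could therefore be nudging them towards a luteal state, which empty capsules and viability scores would never reveal. Excess calcium should equilibrate well before week seven, so an early push towards slow differentiation is more plausible than continuous overload.

Strontium also gels alginate and offers a practical test. It mimics some actions of calcium and changes gel mechanics, so the comparison needs similar stiffness and permeability to be interpretable.

The next step should be to compare calcium-crosslinked and strontium-crosslinked implants from the same cell preparation over the same 90 days. Aromatase and luteal markers should be measured after encapsulation and in explants taken before and after week seven, because plasma hormones alone do not establish luteinization. Longer estradiol output with a delayed marker shift would implicate the crosslinker and supply a remedy. Labs differ on whether estradiol from calcium-gelled implants declines at all, and calcium is a plausible contributor rather than a proven cause, but the risk is large enough to test before accepting seven weeks as an intrinsic cellular limit.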